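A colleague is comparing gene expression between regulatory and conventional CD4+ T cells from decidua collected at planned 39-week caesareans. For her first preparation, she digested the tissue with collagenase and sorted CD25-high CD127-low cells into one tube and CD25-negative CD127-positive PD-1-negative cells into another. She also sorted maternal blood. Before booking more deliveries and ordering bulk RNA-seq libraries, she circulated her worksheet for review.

These libraries could label ordinary activation genes as Treg-specific. The conventional gate favours resting cells in a tissue dominated by effectors, and the PD-1-high FOXP3-negative cells it rejects are probably conventional too. Meanwhile, the Treg gate misses decidual Tregs that carry CD127.

I recommend repeating the decidual sort with CD26 added. Define Tregs as live CD4+ T cells that are CD25-high CD26-low. Define the comparator as CD25-low/intermediate, with a gap between the gates. Neither should depend on CD127 or PD-1. The usual CD25/CD127 definitions remain appropriate for blood.

Findings elsewhere are mixed and rest on few donors, so she should verify the benefit. Over several deliveries, she should surface-stain spare digest, fix it, and identify FOXP3-positive Helios-positive cells. Dividing the number inside each candidate gate by all gated cells gives purity, and dividing it by all such CD4+ cells gives recovery. Both should guide her boundaries. She should also restain the sorted fractions and expect some conventional transcripts in the Treg libraries.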